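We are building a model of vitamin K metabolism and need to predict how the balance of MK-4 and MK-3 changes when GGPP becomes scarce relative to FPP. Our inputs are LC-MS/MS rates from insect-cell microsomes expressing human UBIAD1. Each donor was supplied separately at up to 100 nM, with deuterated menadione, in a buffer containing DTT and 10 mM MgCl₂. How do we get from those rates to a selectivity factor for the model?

Start with what each tube measures. At fixed menadione and donor concentration D well below Km, the rate is approximately v = k(m) × D. Here k is apparent Vmax/Km and m is added magnesium. For two donors competing for one site, it follows that

MK-4 rate / MK-3 rate = S(m) × [GGPP]/[FPP],

where S(m) = kG(m)/kF(m), with G and F denoting the donors.

Now write each efficiency as its unsupplemented value times a response factor, r. This gives

S(m) = S(0) × rG(m)/rF(m).

A shared buffer cancels out only if both donors respond equally. In these microsomes they respond oppositely: GGPP turnover is fastest with no added magnesium, while FPP turnover, like that of GPP, increases up to 30 mM. Your rates therefore probably give a smaller S than unsupplemented rates would, and every prediction inherits that dependence. The remedy is to measure it.

1. Assay each donor at 0, 0.1, 1, 10 and 30 mM added MgCl₂. Use 100 nM of each substrate and 5 µg protein in 1 mL of 100 mM Tris-HCl, pH 8.5, with 1 mM DTT.
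2. Allow three hours at 37 °C, quench with ethanol, add internal standard and analyse hexane extracts. Confirm that mock and DTT-free backgrounds are low.
3. Compute the GGPP loss, 1 − v(m)/v(0), paying particular attention to 1 mM and below.
4. Fit Vmax and Km from initial rates, both in shared buffers and at each donor's optimum. Go well above 175 nM GGPP, since that approximate Km is an extrapolation.
5. Calculate S only from efficiencies measured at the same magnesium, because competing donors share one solution. Run the model across those values.

Residual microsomal metal means that m is not free Mg²⁺, so cellular predictions remain provisional. The reversal is also not consistent across laboratories. Check magnesium and pH in your preparation, and again at much higher donor concentrations.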